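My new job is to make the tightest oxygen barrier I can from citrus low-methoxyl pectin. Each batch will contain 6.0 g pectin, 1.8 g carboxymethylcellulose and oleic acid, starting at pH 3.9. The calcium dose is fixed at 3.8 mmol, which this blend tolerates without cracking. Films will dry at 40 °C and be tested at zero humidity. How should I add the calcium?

Brittleness from too much calcium would be the natural worry, but the dose is known to be tolerated. What remains open is the salt, and I'm working close to the polymer's pKa. In that region, anything that nudges the pH substantially changes how many groups are charged and able to bind a metal. If I reach for calcium chloride, I'll land near pH 3.5, with only half the pectin's carboxyls ionized, and could mistake a middling barrier for this recipe's limit.

So the anion matters even with calcium fixed. Propionate or acetate raises the pH to 4.4–4.8 and can cut oxygen permeance, probably by allowing more bridges. I'll dissolve 707 mg calcium propionate in 50 mL water, add it gradually at 75 °C, stir for 30 minutes, cool and read the pH. Since laboratories disagree about the benefit, I'll also cast replicate controls with 422 mg anhydrous chloride and compare permeance multiplied by thickness.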